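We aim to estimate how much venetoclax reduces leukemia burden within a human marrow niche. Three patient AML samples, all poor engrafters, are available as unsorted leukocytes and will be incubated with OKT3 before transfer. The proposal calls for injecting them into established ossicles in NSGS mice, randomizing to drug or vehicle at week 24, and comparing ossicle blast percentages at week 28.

The drug comparison requires healthy, engrafted mice at week 24, so we will switch to intravenous delivery. After ossicle injection, T cells can escape OKT3 and cause graft-versus-host disease before randomization. Intravenous AML populates ossicles comparably without irradiation. We will incubate with 1 µg OKT3 per million cells for 15–30 minutes, then inject 0.4–1.0 million unwashed cells. Because evidence is scant and inconsistent between laboratories, we will verify control through monthly blood staining, flagging at least 1% human CD45-positive, CD3-positive cells for closer welfare checks and excluding T cells from blast counts.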